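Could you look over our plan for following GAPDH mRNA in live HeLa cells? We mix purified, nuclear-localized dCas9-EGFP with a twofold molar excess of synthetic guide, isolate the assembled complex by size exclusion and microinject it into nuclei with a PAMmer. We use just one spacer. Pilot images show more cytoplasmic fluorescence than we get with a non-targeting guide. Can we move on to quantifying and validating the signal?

Yes, go ahead with the design you have. Labeling of this kind can fail when cells make abundant dCas9 from a CMV promoter but too little guide from a lone U6 cassette. Empty protein then gathers in nucleoli, and the remedy is three to six cassettes with reduced dCas9 expression. You inject purified complex that already contains its guide, so that production imbalance cannot arise.

Inject equal amounts of targeting and non-targeting complex, keeping the PAMmer dose, imaging delay and exposure constant. Exclude cells that were damaged or injected outside the nucleus. For each remaining cell, calculate (mean cytoplasmic intensity − background)/(mean nuclear intensity − background), and compare the groups across independent sessions. Choose the delay from a short time course, since your protein is present immediately.

Movement out of the nucleus does not establish what is bound. Fix some injected cells and check overlap with GAPDH smFISH, then test a PAM-proximal mismatch, which should weaken labeling. Finally, confirm that injection of the complex leaves GAPDH RNA and protein levels unchanged.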